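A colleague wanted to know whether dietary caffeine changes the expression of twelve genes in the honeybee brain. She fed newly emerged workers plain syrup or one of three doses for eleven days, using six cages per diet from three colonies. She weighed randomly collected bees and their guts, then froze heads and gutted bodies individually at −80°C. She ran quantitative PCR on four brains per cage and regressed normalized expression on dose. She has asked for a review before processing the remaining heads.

Measurements like these come from cages in which workers mature at different speeds. After about a week, a cage may hold no forager-like bees or more than half, with the rest mostly nurse-like. Hundreds of brain genes differ between these states, so a few extra forager-like bees at one dose could create or flatten a trend, whichever instrument measures it.

She should pause the PCR and classify every collected bee. Each unwashed abdomen needs ten minutes in hexane, concentration to about 100 µL, and gas chromatography–mass spectrometry, with doses balanced across runs. She should divide each hydrocarbon peak by total hydrocarbon area and apply Ward clustering to Euclidean distances, including source-hive nurses and pollen foragers to identify clusters. Her weights and blind hypopharyngeal gland scores from the remaining heads should support the labels.

Next, a binomial mixed model should test whether caffeine affects state. If it does, she should keep sampling randomly and present adjusted and unadjusted slopes. Otherwise, she should match states across doses. The adjusted model is expression ~ dose + state + plate, with random effects for cage within colony. The gain is not directly established, but comparing slopes will show how much state matters here.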